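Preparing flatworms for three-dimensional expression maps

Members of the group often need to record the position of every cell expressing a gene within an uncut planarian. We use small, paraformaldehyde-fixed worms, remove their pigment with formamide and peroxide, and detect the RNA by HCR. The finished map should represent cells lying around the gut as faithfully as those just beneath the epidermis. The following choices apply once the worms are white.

1. **Give the worms half an hour in DEEP-Clear S1 at 37°C before prehybridization.** Although sold on its ability to remove pigment, S1 is needed here because it makes buried cells much brighter and more uniformly stained. Wash it out with 5× SSC containing 0.1% Triton X-100.
2. **Leave out proteinase K.** Borrowed from conventional in situ protocols, it lets labeling reach deeper but leaves cells nearly as faint. Combining it with S1 gains nothing, and an SDS soak is no substitute.
3. **After hybridizing at 37°C, remove excess probe on the bench.** Four half-hour changes of HCR wash buffer near 23°C leave about threefold more signal than warm washes.
4. **Run a no-probe sample and worms lacking the target.** Cool washing is more permissive of nonspecific binding.
5. **After amplification and post-fixation, choose ProLong Glass, 80% glycerol or Fluoromount-G.** Never use Scale S4, which wipes out HCR signal.
6. **Plot cell intensity against depth at constant settings.** Projections can conceal a dark core. This advice rests on narrow evidence, so for other species, fixatives or larger worms, compare S1 with digested and untreated samples.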